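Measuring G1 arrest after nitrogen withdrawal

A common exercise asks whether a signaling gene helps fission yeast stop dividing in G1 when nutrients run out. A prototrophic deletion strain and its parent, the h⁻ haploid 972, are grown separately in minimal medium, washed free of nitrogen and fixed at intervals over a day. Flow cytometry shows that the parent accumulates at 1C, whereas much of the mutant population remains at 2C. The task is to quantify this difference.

Compare the histograms directly. Mating-type mixtures confound starvation profiles when meiosis is measured in ade6-selected h⁺/h⁻ diploids, some of which express only one type or mate. Those experiments need nonswitching H1Δ17 parents and antibiotic selection for both mat1 alleles. Strain 972, however, is a stable h⁻ haploid cultured without a partner, and its arrest does not require both mating types. Exclude clumps, check for unseparated cells by microscopy, and divide the 1C count by the total single-cell count. A reproducibly lower fraction in the mutant indicates impaired G1 arrest.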